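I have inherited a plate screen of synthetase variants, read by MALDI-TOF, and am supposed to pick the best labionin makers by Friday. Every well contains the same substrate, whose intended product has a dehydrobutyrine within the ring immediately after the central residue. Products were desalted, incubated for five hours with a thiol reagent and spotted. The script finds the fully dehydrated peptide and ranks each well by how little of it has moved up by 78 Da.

Sending out that ranking could discard the best enzymes and promote poor ones. The script treats every adduct as unfinished cyclization, but making labionin can itself activate the neighboring dehydrobutyrine (Dhb). Local distortion probably outweighs the hindrance of the quaternary carbon. A well full of correct product could be more than 70% shifted, and this happens in solution regardless of which spectrometer reads it.

My priority is a separate measure of ring formation. I will treat fresh aliquots with iodoacetamide and keep wells lacking the +57.02 Da shift, including those the script ranked last. I will check these for suppressed in-ring fragmentation. Finalists will go through hydrolysis, derivatization and LC-MS, because lanthionine plus dehydroalanine also lacks free cysteine and has the same mass.

For a linear reference, I will substitute alanine for the ring-forming serines and cysteine and make sure that the threonine is dehydrated. Removing the threonine would be a bad shortcut, since that can change the crosslink to lanthionine.

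I also need to look for a histidine that the enzyme could attach to Dhb. This would block labeling with no mass change, so I will protect or replace it if present.

Then I will react the finalists and reference at about 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C, spotting at one and five hours. Harsher treatment could blur the contrast. Peak areas give f = adduct/(adduct + unreacted) for the +78.01 Da species. That assumes comparable ionization, so I will regard it as approximate and average several spots. Both times should give a similar k = −ln(1 − f)/t.

I anticipate a few tenths per hour for activated Dhb and almost no reaction in the reference. Support comes from just one scaffold, so this pair of measurements is my check. Friday's ranking will rest on verified labionin formation.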